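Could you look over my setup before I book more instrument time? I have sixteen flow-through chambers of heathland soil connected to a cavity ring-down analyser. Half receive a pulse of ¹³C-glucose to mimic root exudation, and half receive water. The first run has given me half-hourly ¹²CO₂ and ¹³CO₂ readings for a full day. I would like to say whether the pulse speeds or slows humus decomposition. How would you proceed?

Pair your next run with ¹⁵N pool dilution. Sugar can depress humus respiration while multiplying nitrogen release, so even continuous CO₂ readings can give the wrong sign.

Mix ¹⁵NH₄Cl (3 mg N/kg) into matching glucose and water samples, and extract with KCl at 0, 4 and 24 hours. Measure ammonium-N (M) and its ¹⁵N excess (E). Gross mineralisation over time t equals [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Compare both fluxes with controls. If humus respiration falls but mineralisation rises, call them decoupled and don't claim a slowdown. Evidence across soils is sparse, so pilot yours.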